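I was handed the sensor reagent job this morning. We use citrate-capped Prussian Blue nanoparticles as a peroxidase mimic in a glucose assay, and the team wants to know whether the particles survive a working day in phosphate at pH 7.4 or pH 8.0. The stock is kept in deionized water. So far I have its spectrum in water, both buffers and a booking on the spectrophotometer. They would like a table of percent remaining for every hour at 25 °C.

First I have to decide what counts as 100%. The water spectrum is tempting, but the color of these particles depends on pH. Going to pH 7.4 shifts the band toward the blue and takes about a fifth off its height in seconds. That is a reversible equilibrium, whereas real breakdown takes hours. If I divided by the water value, undamaged particles would look only about 80% intact. My reference has to be each sample itself, freshly mixed in its buffer.

Here is what I will do.

1. I will bring both buffers to 25 °C and blank with each, free of particles.
2. I will locate the peak in a spare buffer dilution, probably near 685–690 nm, and keep that wavelength all day.
3. I will dilute the stock into buffer, mix, and read within a minute. This matters most. Every replicate at each pH gets its own zero.
4. I will take several more readings over the next few minutes. If they fall quickly, as they might at pH 8.0, I will extrapolate them back to the moment of mixing.
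5. I will read hourly and calculate 100 × A(buffer, t) / A(buffer, 0) from blank-corrected values.
6. I will check that the pH stays put, since drift alone can change the absorbance.

A water dilution can run alongside, purely as a stability control.

The size of the step is known from only one formulation, so I cannot apply a fixed correction to ours. To test reversibility, I will return a freshly mixed aliquot to the stock's pH and allow for the added volume. Getting the original spectrum back would support a harmless shift, while a shortfall would suggest real loss. I should avoid stopping near pH 5, where albumin-coated particles clump and scatter light, in case ours do too.

My table will note that absorbance is a proxy for intact material and that these percentages cannot show damage from before mixing.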